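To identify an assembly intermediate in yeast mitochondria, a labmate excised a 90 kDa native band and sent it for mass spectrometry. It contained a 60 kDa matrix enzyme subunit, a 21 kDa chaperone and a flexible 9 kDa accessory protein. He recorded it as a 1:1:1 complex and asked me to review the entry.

Summing masses is customary, but a small disordered protein can push its complex much higher and enter this band as a self-oligomer. Run each purified component and each reconstituted candidate beside the extract, then assign by migration. By that logic, where SDHAF4-containing SDHA complexes run near 150 kDa, the 100 kDa band probably holds SDHA–SDHAF2 plus independent SDHAF4 oligomers. Before excluding membrane candidates, match detergent and lipid or spike the standard into extract. Results elsewhere are mixed, so verify this on your gels.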